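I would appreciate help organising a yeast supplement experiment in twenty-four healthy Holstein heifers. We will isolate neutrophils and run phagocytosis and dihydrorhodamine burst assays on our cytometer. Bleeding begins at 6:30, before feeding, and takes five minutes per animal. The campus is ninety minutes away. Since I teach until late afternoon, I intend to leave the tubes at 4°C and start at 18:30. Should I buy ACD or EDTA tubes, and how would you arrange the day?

Your readings will come from short-lived cells that keep ageing from the moment blood is drawn. Refrigeration does not stop their apoptosis. Expect viability to be borderline for an 80% threshold by six hours, with burst already weakened, and a third or more of the cells to be apoptotic by your evening start. Either anticoagulant will do, since neither buys time.

What you must change is the start of isolation, which should be 9:30 at the latest.

1. Take 90 minutes of travel, 15 of packing and handover, and 15 in reserve from the three hours. You have 60 minutes to bleed.
2. Sample twelve heifers on each of two mornings, alternating supplemented and control animals and recording each tube's delay.
3. Have someone free to isolate on arrival, or move sampling to days without teaching.
4. Rehearse with duplicate tubes, one processed at once and one after three hours. Count the preparations in which at least 80% of neutrophils are negative for both annexin V and propidium iodide.

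That rehearsal matters because three hours is a working limit drawn from few animals.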